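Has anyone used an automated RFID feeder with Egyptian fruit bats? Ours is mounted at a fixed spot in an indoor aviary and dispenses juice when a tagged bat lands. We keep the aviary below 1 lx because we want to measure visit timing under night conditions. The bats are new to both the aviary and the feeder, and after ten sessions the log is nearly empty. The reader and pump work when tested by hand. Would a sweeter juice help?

Most people would improve the reward first, but that helps little if the bats have never learned where it is. In near darkness they may fail to learn a location they could easily revisit, probably because they learn layouts visually.

Bring the aviary up to about 28 lx and run releases until each bat reaches the feeder on 80% of them on two successive days. Leave everything in place, restore night lighting, and retrain to that standard before collecting timings. This is extrapolated from limited perch work, so check that your logged visits rise.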